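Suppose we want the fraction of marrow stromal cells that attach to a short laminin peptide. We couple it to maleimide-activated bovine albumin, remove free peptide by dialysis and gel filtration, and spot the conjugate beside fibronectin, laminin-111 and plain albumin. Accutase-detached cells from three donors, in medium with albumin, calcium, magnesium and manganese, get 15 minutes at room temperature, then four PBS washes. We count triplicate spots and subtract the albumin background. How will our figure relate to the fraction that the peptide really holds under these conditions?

The subtraction works if plain albumin reproduces everything the conjugate does apart from presenting the peptide. One difference is that the activated carrier may retain maleimides, which could react with cell-surface thiols and hold cells covalently. Plain albumin would not reveal this.

To inflate the figure appreciably, enough maleimides would have to survive to anchor whole cells through four washes. Peptide coupling consumes many of them, and the remainder progressively hydrolyse during dialysis, gel filtration and coating. Survivors then meet medium containing albumin, whose free cysteine competes for them. Cells have relatively few accessible reduced thiols and only 15 minutes of contact at room temperature. Chemical tethering is therefore likely to be minor. A cysteine-capped carrier spot would check this, but is not needed to expect a usable result.

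The washes could also remove weakly attached cells, particularly if the PBS lacks divalent cations, while manganese promotes integrin binding. Both can change how many cells stay, but both belong to the stated conditions. They limit extrapolation to physiological adhesion without biasing this measurement.

The background-subtracted figure should therefore approximate the fraction that the peptide really holds in this assay, provided counts are divided by the number of cells delivered over the same area. Fibronectin and laminin-111 show that the cells can attach, but should not be treated as 100% of input. The result describes rapid, wash-resistant attachment in the presence of manganese.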